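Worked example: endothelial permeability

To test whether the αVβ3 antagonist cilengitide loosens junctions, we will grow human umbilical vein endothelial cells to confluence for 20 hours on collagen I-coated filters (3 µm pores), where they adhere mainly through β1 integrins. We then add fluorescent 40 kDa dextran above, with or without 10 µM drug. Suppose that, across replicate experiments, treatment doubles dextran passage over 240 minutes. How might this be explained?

If this result were to mislead you, the likeliest route would be cells lifting off the filter, since a few holes could double dextran passage without any direct effect on junctions. Cilengitide does detach cells that depend on αV integrins, and yours will have acquired some serum vitronectin and deposited some matrix. However, their main anchorage is through collagen-binding β1 integrins, which do not recognise this RGD peptide. Even allowing for inhibition of αVβ5 and some α5β1 at 10 µM, substantial detachment within four hours is unlikely.

I also considered whether a 20-hour monolayer on 3 µm pores is too immature. Its junctions may be somewhat leaky, but the untreated filters share that baseline, and a large background leak would tend to shrink the fold change. It limits extrapolation to mature vessels without explaining the drug effect.

The best reading is therefore that cilengitide increases paracellular permeability by loosening junctions. This can happen while β1 integrins hold the cells down, because cilengitide is a ligand mimic as well as a blocker. Occupying αVβ3 can shift it into an active conformation and promote signalling through FAK and Src, leading plausibly to VE-cadherin phosphorylation, its loss from contacts and small intercellular gaps. The flux alone does not establish that pathway. To test it, stain the filters for VE-cadherin and nuclei, expecting disrupted borders with preserved cell numbers, and see whether Src inhibition or β3 depletion blunts the response.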